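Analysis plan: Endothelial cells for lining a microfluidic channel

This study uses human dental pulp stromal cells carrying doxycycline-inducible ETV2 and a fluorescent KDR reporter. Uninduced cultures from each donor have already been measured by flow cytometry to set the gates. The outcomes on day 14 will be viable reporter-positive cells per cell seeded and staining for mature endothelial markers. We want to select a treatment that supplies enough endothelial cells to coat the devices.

We will compare one, two and four pulses with continuous induction, either maintained throughout or withdrawn on day 10. All arms will share starting and scoring days and have doxycycline-matched controls lacking inducible ETV2.

Schedules will be analyzed as separate categories and ranked by viable yield and maturity. Fitting a rising dose curve could hide a reversal, because repeating this normally transient factor can abolish the reporter response that one pulse gives in zebrafish. That evidence is qualitative, and human cells can convert during days of sustained expression, so we will presume neither schedule superior.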